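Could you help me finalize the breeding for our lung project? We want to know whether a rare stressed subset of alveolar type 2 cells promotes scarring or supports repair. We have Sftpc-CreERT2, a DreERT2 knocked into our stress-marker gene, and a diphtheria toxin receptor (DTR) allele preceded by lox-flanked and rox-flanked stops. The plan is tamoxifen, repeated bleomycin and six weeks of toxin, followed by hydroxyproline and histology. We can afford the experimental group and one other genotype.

Make the second genotype Sftpc-CreERT2 plus DTR, without Dre. In your design Cre is the broad driver, so it leaves most type 2 cells relying on the rox-flanked stop alone. Even slight leak could turn repeated toxin dosing into chronic epithelial injury. Dropping Sftpc-CreERT2 to match your stress-marker knock-in would spare the controls that injury, and you might wrongly conclude that the subset supports repair.

1. Pilot all six weeks in tamoxifen-treated Cre-plus-DTR mice without bleomycin, with and without toxin. Measure cell death, lavage protein and collagen, even if no reporter is visible. The evidence behind this concern is thin and does not cover lung or dosing beyond four weeks.
2. Adopt the shortest course that clears the subset with little background injury. Switch systems if background nears your expected effect.
3. Run experimental mice and control littermates on identical tamoxifen, toxin and bleomycin schedules.
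4. Record where fibrosis lies as well as its total amount.
5. Report that the stress-marker knock-in and Dre activity remain unmatched.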